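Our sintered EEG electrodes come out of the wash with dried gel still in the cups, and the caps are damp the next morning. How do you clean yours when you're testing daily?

The best fix is to get the gel into warm water before it dries, then dry the caps with a fan. Leftover gel is salty and holds moisture, so better rinsing helps with both problems. For daily testing, I'd use this routine.

1. Wash as soon as the cap comes off. If you can't, wrap it in a wet towel until the participant leaves. Keep the connectors dry in a bag above the sink.

2. Soak for five to ten minutes in lukewarm water, around 30 °C, with the cap inside out. Check your manual for limits on soaking and detergent, especially with active electrodes.

3. Clear each cup with a stream of water and a soft toothbrush. A dental water flosser on its lowest setting or a 20 mL plastic syringe works well. Avoid metal tools, which damage the pellets.

4. Inspect the cups under a bright light, since wet gel is easy to miss. Soak stubborn ones again instead of scraping.

5. Disinfect with the manufacturer's approved product for its stated contact time. Rinse well and finish with distilled water. Never soak overnight, because water can creep in and corrode the wire joints.

6. Press the cap between dry towels without wringing, then put it on an open rack in front of an unheated fan. It should usually dry within a few hours. Solid foam heads and closed cupboards trap moisture, and heat ruins the elastic.

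If you still see residue, put a drop of warm water on it. Gel softens and turns slippery, whereas a crust that stays chalky is probably hard water scale, which the distilled rinse should prevent. If the caps are still damp, check the room's humidity, and move them or run a dehumidifier if it is above about 60%.

With several participants a day, it's worth buying a second cap in your most used sizes so that one can dry while the other is worn.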